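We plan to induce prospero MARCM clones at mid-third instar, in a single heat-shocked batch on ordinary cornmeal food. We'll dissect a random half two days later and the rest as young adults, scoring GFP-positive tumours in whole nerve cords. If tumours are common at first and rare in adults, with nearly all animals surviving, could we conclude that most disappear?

The standard objection is that tumour bearers died, but near-complete survival would exclude that. The subtler issue is inferring absence from a missing signal, because cells in trouble can remain in place without their label. Cultured cells dying from a fluorescent virus do this, losing their glow while still on the dish.

For prospero clones, such false regression needs neuroblasts that linger in an inactive state. That occurs when sterol-free food blocks pupariation: within about a week, many late-induced cells are quiescent-like and GFP-negative, yet still Miranda-positive.

Your animals go through metamorphosis, during which most late-induced tumours really are lost by differentiation. So yes, take the ordinary reading, and report the proportion of cords with tumours at each stage.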